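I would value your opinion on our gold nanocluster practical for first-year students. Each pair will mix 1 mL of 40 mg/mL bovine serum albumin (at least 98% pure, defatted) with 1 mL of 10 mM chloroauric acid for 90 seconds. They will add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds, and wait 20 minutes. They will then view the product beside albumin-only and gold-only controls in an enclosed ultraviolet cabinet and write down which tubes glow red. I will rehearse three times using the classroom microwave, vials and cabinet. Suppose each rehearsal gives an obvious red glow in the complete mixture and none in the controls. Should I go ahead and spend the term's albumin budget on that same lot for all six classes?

The recipe has a comfortable margin where first-year pipetting is most likely to test it. Each tube contains about 10 micromoles of gold, 0.6 micromoles of albumin and 200 micromoles of hydroxide. Neutralizing and hydrolysing the gold salt takes at most about 50 micromoles of that base, and titrating the protein takes several tens more. The mixture should therefore remain alkaline enough for albumin to reduce the gold, even if a pair delivers somewhat too little NaOH.

Heating is less predictable on paper, because many microwaves achieve low power by switching on and off, and a small vial absorbs differently depending on where it stands. But you are rehearsing with the actual oven and vials, so three clear successes would be direct evidence that the setting works. Your students also need only to see red. Differences in brightness that would spoil a quantitative comparison will seldom change what they write down.

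Could the glow mislead them? Albumin can fluoresce faintly blue, and ultraviolet lamps leak some visible light, but neither explains red emission confined to the complete mixture in the same cabinet. The precise nature of the emitting gold species is a deeper question than this exercise asks them to answer.

That leaves the purchase itself. Albumin lots can differ in residual fatty acids, salts and other impurities, so success with one would not guarantee success with another. You are buying the very lot you will have tested, however, which means that whatever is in its remaining 2% has already been through the rehearsal. The dry protein should easily last a term under its recommended storage, and serving six classes only repeats the same small reaction without changing its mixing or heating. At 40 mg a pair, even a hundred pairs would use just 4 g.

If the rehearsals turn out as you describe, go ahead and buy that lot for all six classes. I would expect an occasional failed tube from a missed addition, but I would be confident in the practical as written.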